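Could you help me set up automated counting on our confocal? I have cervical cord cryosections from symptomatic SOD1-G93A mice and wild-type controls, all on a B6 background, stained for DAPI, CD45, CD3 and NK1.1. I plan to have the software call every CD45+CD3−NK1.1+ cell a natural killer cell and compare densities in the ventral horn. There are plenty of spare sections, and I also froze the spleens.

Restain before you automate, because that rule also accepts myeloid cells. In these sick cords, microglia and F4/80+ macrophages can themselves be NK1.1-positive. Microglial induction of Klrb1c, the corresponding gene, suggests they really make it, so better blocking or optics won't help. Your density could rise with no gain in NK cells or any other innate lymphocyte.

1. Stain spare sections for nuclei, NK1.1, CD3 and NKp46, with Iba1 and F4/80 sharing a myeloid channel. Include spleen as the positive control.
2. Have the software classify myeloid cells first. Use z-stacks to tell a double-positive cell from a lymphocyte touching a microglial process.
3. Threshold NK1.1 against each class's own background.
4. Report myeloid NK1.1+ cells separately from nonmyeloid CD3−NK1.1+NKp46+ cells. Confirm the latter as NK cells with CD49b and CD49a, by flow if necessary.
5. Score the meninges separately.

The evidence is limited and other groups' results are mixed, so see for yourself: run your original rule and ask how many of its hits are myeloid.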